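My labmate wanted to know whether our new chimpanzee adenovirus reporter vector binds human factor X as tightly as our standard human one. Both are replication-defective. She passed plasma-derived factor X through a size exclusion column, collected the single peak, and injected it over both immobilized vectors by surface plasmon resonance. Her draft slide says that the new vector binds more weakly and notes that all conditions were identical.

The conclusion is premature. Size exclusion barely separates factor X from contaminating factor Xa, and this protease can skew measurements on one adenovirus type without affecting another, despite identical conditions. She should inactivate it with 125 µM GGACK on ice for 30 minutes, dialyze away unreacted inhibitor, requantify the protein, and repeat both vectors on a new chip. Evidence for the artifact is anecdotal and its direction is unknown, so the weaker binding may prove real. A mock-treated control on its own fresh surfaces would reveal any contribution from Xa.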